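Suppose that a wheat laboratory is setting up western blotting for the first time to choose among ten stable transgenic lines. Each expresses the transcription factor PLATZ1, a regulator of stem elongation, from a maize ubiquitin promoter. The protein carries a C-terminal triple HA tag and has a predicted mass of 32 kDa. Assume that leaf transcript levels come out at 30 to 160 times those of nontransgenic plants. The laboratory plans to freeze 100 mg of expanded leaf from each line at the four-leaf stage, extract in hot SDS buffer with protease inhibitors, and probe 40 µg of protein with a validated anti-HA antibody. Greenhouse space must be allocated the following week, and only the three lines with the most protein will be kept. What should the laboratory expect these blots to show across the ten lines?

It is tempting to expect ten clear bands that roughly follow the transcript levels, so let's see what that depends on.

Hot SDS with inhibitors should release a nuclear protein and limit degradation during extraction, so we can set those worries aside. The maize ubiquitin promoter works well in wheat leaves, and the transcripts argue against complete silencing. The antibody is validated, although that only tells us it detects HA when enough is present. An abundant tagged control could look perfect while every wheat lane stays blank.

What does 30 to 160 times actually measure? Our baseline is the native transcript of a stem elongation regulator, which may be barely expressed in leaves. A large multiple of very little can still be little. We are also measuring RNA, whereas many transcription factors are rapidly degraded in living cells, where extraction inhibitors cannot help. And if excess PLATZ1 restricts growth, regeneration may have favored lines that accumulate little of it.

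The tissue adds to the difficulty. Expanded leaf has few nuclei for its mass, and much of our 40 µg will be Rubisco and other chloroplast proteins. Nothing in the procedure enriches for our target. None of this proves the protein is scarce, but we have no stated fact that puts it above the detection limit, and a laboratory new to blotting would struggle to tell scarcity from technical failure within a week.

So we should expect faint or undetectable specific bands in most lines, possibly all ten, with any real signal near or somewhat above 32 kDa and absent from nontransgenic leaf. We can be only moderately sure, but an unusable ranking seems likelier than a clear top three. We should run the blot with a dilution series of an HA-tagged control so that blank lanes are interpretable, and agree now to allocate the greenhouse by transcript level if the protein cannot be ranked.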